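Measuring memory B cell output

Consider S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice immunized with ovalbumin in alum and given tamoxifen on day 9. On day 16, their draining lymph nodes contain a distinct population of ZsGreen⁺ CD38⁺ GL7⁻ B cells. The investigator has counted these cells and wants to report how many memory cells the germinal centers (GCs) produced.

This count may be about double the true output. The driver also labels activated B cells that become memory outside GCs, even with later tamoxifen. Repeat the experiment with Vav-tTA and Col1a1-tetO-H2B-mCherry crossed in, giving doxycycline on days 6–12 so that each division halves mCherry. Count labeled memory cells as predominantly GC-derived only if they are as dim as GC cells. Gating on switched isotypes loses over half the target, while antigen bait can enrich contaminants. Results vary between laboratories, so confirm that your dim cells carry more somatic mutations than your bright ones.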